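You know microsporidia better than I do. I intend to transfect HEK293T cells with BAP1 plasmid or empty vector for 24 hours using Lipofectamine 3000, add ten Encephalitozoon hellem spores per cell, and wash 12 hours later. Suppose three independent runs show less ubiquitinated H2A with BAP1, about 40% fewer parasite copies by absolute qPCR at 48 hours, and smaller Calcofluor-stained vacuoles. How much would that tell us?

Both arms receive lipid, DNA and the same inoculum, so transfection stress should largely cancel. Residual spores should also be similar, and their DNA would tend to shrink the difference.

Host cell number need not cancel, because absolute qPCR counts parasites without counting the cells supporting them. BAP1 would have to remove roughly 40% of the infected cells, or comparably reduce those available for infection, to explain the result alone. That would usually be conspicuous in HEK293T cultures, and fewer cells would not by itself make individual vacuoles smaller. A host gene measured in the same extracts would check this cheaply.

Empty vector also lacks the burden of making an extra protein. However, these cells generally tolerate overexpression well, so burden alone is a less likely explanation for an effect this large.

The results would therefore reasonably show that BAP1 overexpression modestly restricts E. hellem proliferation in these cells, with smaller vacuoles pointing to slower intracellular growth. Reduced ubiquitinated H2A confirms that the enzyme is active, but does not establish that H2A mediates the restriction, since BAP1 has other substrates. Catalytically inactive BAP1 C91S would test the need for deubiquitination, and lowering H2A ubiquitination independently through RING1A/B would test the histone link.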